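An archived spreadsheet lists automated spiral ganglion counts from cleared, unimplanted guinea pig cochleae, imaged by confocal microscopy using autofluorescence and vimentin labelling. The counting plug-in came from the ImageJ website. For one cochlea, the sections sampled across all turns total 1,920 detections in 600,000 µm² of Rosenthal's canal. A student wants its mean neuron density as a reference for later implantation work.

Each detection begins as an intensity peak in the image. The ITCN counter looks for peaks of a given width and spacing, then keeps those that pass a threshold. Neurons produce peaks, but background texture produces weak ones too, so detections D equal detected neurons plus false hits.

The ImageJ website's version reportedly offers no threshold control and uses 0.0, which probably lets those weak peaks through. If a person would count N neurons, the net surplus is roughly 0.6N. Thus D ≈ 1.6N, and N ≈ 0.63 × D.

Area is unaffected, so density scales identically. Direct division gives 10,000 × 1,920 / 600,000 = 32 per 10,000 µm². Correction gives about 20, which is typical of unimplanted ears.

This derivation assumes a constant proportion of surplus, yet that proportion varies between turns and sections, and the factor is only lightly tested. Use it for whole-cochlea means obtained at 0.0. If the images survive, recount with the UC Santa Barbara version at 0.1, omit the 0.63, and calibrate by dividing blind manual totals by automated totals on identical areas from each turn.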